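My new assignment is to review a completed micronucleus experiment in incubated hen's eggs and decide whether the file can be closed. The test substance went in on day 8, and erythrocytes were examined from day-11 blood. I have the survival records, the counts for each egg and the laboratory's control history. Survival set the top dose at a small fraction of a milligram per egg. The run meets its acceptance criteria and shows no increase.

Before closing anything, I should ask whether enough substance could be given to see an effect. Passing controls tell me only that the assay worked. Severe toxicity beneath 1 mg/egg, combined with unchanged counts, is the pattern in which this timetable can overlook a real genotoxin.

The file therefore stays open for a day-9 experiment. That short delay can lift the tolerated amount by a factor of roughly two to ten, but it helps only if I use the extra room. My request must specify new range-finding to more than tenfold the former limit, as far as solubility permits.

I will ask for three doses or more, the highest at the new limit of 40% viability, with concurrent solvent and positive groups. Blood collection remains on day 11. I must also specify a single treatment, as nothing shows that dosing daily from day 8 catches more genotoxins.

The supporting data are sparse, so I would not change our default day. The new survival records will tell me whether the delay helped here.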